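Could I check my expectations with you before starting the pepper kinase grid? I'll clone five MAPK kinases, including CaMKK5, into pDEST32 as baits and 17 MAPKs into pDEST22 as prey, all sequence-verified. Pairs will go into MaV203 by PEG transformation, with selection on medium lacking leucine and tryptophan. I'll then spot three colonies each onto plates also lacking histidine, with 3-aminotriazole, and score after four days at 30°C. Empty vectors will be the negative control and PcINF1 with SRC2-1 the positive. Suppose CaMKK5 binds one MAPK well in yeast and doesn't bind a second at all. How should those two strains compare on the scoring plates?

Both strains should grow without leucine and tryptophan, since that only requires the two plasmids. Growth on your scoring plates additionally needs enough HIS3 expression to overcome the 3-aminotriazole.

The Gal4 DNA-binding fusion could do more than hold CaMKK5 at the promoter, because some baits activate transcription themselves. To erase your contrast, though, it would have to drive enough HIS3 to support strong growth without a partner. Nothing here suggests that this kinase does, and low-copy pDEST32 limits bait expression. Make sure your empty-vector controls include CaMKK5 with empty pDEST22. Autoactivation would also reveal itself as growth across nearly all 17 prey.

The spotting itself can produce some background. MaV203 has leaky HIS3 expression, and transferred cells carry enough histidine for a few divisions, so a heavy spot can leave a film. That is unlikely to resemble a good interaction after four days. Use equal, dilute inocula and the lowest 3-aminotriazole concentration that suppresses your bait-only control, often roughly 10–50 mM.

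You should see clear growth from all three colonies carrying CaMKK5 and its binding MAPK, because their interaction brings the Gal4 activation domain to HIS3. The nonbinding pair should show no growth or only a faint film, like the empty-prey control. PcINF1 with SRC2-1 should grow too, although your binding pair need not match its strength.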